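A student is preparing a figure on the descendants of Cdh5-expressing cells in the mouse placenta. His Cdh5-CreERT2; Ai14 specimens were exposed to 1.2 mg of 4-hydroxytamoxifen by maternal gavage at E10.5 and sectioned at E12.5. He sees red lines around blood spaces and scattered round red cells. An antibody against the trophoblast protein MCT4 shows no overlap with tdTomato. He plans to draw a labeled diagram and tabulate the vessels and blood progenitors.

**Question 1. Can he draw every red-lined space as a fetal vessel?**

No. MCT4 identifies only syncytiotrophoblast II (SynT-II), the layer that this pulse leaves unlabeled. His diagram should run from maternal blood through red sinusoidal giant cells, red SynT-I, unlabeled SynT-II, and red endothelium to fetal blood. Counting every red outline would include maternal spaces and exaggerate the fetal vasculature. He should also show labeled invasive trophoblast around decidual vessels. Trophoblast probably expresses Cdh5 itself, and it inherits the driver from either parent.

**Question 2. How should he obtain the numbers for his table?**

The essential addition is MCT1, which identifies SynT-I. He should image it with MCT4 and tdTomato by confocal microscopy, checking that red signal on the maternal side of MCT4 belongs to SynT-I or large-nucleated giant cells. Adjacent sections stained for tdTomato and Endomucin or CD34 will locate the fetal vessels.

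A progenitor must lie inside one of those vessels and show both nuclear RUNX and c-Kit. Red fluorescence with c-Kit is insufficient, since giant cells have both.

For each population, he then divides the marker-positive cells that are red by all marker-positive cells, measuring length or area for syncytia. He can expect most endothelium and about 70% of progenitors to be labeled.

**Question 3. What qualifications belong in the legend?**

The pattern depends on timing. Induction at E7.5 would label few labyrinth endothelial cells and only about one progenitor in twenty, but most fetal macrophages, most parietal giant cells, and some junctional zone trophoblast.

Red progenitors are not necessarily born in the placenta, because aortic endothelium is labeled too. Hoxa13-Cre, which marks nearly all placental endothelium but hardly any of these progenitors, would provide a comparison.

Finally, the supporting evidence is modest and does not establish how completely trophoblast is labeled. He should report his own fractions and specify his dose, stages, reporter, and driver line.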